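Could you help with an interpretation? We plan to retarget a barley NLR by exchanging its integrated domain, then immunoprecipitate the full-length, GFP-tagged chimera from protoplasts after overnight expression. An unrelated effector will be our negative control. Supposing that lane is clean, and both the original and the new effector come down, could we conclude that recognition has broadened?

You would be altering one contact while measuring association by any contact, and a surviving route can conceal the loss of another. Bacteria lacking the enzyme DsbA still form some of the disulfide bonds it normally makes, probably through oxidation by air, so its role looks smaller than it is.

Your receptor's unchanged portion could likewise supply the old band, making a clean switch look like broadening. In rice, an original effector can come down through the rest of the receptor with no detectable binding to the purified replacement domain and no response.

For barley that is only a suspicion, so include a domain-deleted receptor in your first experiment. A band there would show association elsewhere. Claim broader recognition only if both effectors trigger cell death, with any required helper present.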